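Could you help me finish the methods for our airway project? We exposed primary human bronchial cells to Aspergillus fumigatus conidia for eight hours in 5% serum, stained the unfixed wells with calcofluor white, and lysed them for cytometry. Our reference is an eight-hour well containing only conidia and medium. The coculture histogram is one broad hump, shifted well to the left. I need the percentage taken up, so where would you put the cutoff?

I would not take a percentage from that histogram. Bronchial cells can reduce the staining of conidia they have not engulfed, which your reference cannot reproduce. The shift could therefore overstate uptake severalfold. Here is what I would run.

1. Infect fresh wells with prelabeled conidia, keeping serum at 5% throughout. Add an early harvest and a macrophage positive control.
2. Fix each harvest, then apply 5 µg/mL fluorescent wheat germ agglutinin for 30 minutes to reveal the membranes.
3. Image the complete cell depth as confocal z-stacks. Require full enclosure in three-dimensional views before calling anything internal.
4. Assess 100–200 cell-associated conidia per well, across three wells in each of three independent runs.
5. Compute 100 × internal / (internal + surface-bound).

The dimming is known mainly from a single cell line, so its size in your primary cells is uncertain. Run flow alongside, and keep it only if distinct populations emerge, surface conidia stain brightly, and it matches imaging even at the early harvest, when uptake should be negligible.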